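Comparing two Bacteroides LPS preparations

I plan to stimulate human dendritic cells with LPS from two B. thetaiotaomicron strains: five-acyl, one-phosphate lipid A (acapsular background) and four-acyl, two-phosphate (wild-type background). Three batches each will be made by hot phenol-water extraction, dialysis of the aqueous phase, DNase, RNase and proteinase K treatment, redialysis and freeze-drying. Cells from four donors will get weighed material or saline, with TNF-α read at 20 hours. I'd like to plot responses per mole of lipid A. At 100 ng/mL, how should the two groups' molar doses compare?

The lipid A structures themselves barely affect your conversion. Losing an acyl chain removes roughly 240 Da and gaining a phosphate adds 80, a net change of about 4% on a lipooligosaccharide of roughly 4 kDa. Pure preparations at 100 ng/mL would both be around 25 nM.

The larger issue is what you're weighing. Wild-type B. thetaiotaomicron makes abundant capsular polysaccharide, which enters the aqueous phase, resists nucleases and proteinase K, and is retained by dialysis. Nothing in your procedure removes it, and only one strain makes it. Just a few percent of capsule would outweigh the structural difference, and it could plausibly be half the powder or more. All three batches would share that bias.

Your four-acyl, wild-type group will therefore probably receive substantially less lipid A, perhaps twofold to severalfold less, making it look falsely weak per mole. The exact ratio needs measuring. Quantify 3-hydroxy fatty acids in each batch by GC-MS, allowing for the number per lipid A, and dose on that basis. Phosphate and Limulus assays would be biased by the structural differences. Since capsule may also affect dendritic cells directly, the cleanest comparison would put both lipid A types in the acapsular background.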